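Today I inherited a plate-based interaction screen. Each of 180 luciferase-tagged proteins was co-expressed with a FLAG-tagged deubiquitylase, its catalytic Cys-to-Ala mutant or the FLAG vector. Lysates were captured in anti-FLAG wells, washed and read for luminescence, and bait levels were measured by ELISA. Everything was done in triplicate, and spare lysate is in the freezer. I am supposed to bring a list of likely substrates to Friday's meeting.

My first thought is to pick whatever glows more with the mutant, since dead enzyme should keep hold of its substrate. But these baits sat in cells full of free ubiquitin. If the mutant's site filled with that, a substrate could light up only the wild-type wells. Reading light instead of peptides does nothing to prevent this.

So I need two hit lists. I will test wild type against vector and mutant against vector, starting at twofold and a 5% false discovery rate, and keep everything on either list. Only then will I divide the background-corrected signals by their bait ELISA values and compare the two enzymes. A prey that falls to background with the mutant stays a candidate.

I should be honest on Friday that ubiquitin blockage is an inference from sparse evidence. I can check our enzyme by pulling down from the spare lysate and blotting for ubiquitin. Strong 8–17 kDa bands in the mutant lane alone would make wild-type-only preys my first choices for an in vitro deubiquitylation test.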